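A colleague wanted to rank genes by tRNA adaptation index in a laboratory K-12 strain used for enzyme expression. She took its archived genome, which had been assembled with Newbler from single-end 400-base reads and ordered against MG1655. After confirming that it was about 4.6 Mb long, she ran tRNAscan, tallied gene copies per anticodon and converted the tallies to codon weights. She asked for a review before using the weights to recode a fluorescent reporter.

The weights should be recalculated, because the copy numbers underneath them are unreliable. A draft of this kind keeps only about half of K-12's 86 tRNA genes, even at nearly full length. Tandem arrays that break contigs tend to drop out entirely, as do most tRNAs in rRNA operons. Some anticodons can therefore fall to zero while others are untouched, and doubling every tally will not repair that.

She should first run the same predictor on MG1655 and mark the tRNAs in rRNA operons and in repetitive arrays about a read long or longer. Next she should align the draft and see which marked loci coincide with contig breaks. Genes missing at those breaks are almost certainly still in the cells, so she should use the reference copy numbers there and state that assumption. An isolated tRNA missing from unique sequence needs investigation before she changes its tally.

If the design requires measured copy numbers for this particular strain, she needs reads that span the repeats. Deeper sequencing of the original kind will not supply them.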